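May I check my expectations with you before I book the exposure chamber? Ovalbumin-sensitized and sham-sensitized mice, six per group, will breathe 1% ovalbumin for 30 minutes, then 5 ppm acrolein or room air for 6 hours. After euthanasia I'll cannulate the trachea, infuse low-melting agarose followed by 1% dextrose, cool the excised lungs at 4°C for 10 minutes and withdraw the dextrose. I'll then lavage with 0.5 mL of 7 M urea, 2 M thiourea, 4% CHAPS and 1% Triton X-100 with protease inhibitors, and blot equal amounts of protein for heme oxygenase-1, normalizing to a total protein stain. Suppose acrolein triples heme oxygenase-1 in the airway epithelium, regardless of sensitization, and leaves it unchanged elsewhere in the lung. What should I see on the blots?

The dextrose pushes the molten agarose ahead of it into the alveoli, where it sets on cooling. When you withdraw the dextrose, the conducting airways are left open and the parenchyma is plugged. The urea and detergents then dissolve the lining they can reach, so your lysate should be mainly airway epithelial protein. That means the unchanged heme oxygenase-1 in the rest of the lung, which would blunt the difference in a homogenate, largely stays behind.

Could the ovalbumin challenge put enough plasma protein and inflammatory cells into the sensitized airways to dilute the epithelial signal? They would have to make up a substantial share of the protein you load. You are sampling only about six and a half hours after a single challenge, well before eosinophil influx peaks, and withdrawing the dextrose removes some loose luminal material. What remains should be small beside the protein released by dissolving the epithelium. Each acrolein group also has an air control with the same sensitization and challenge, so I wouldn't expect this to change the pattern.

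You should see a band at about 32 kDa that is roughly three times stronger after acrolein than after air, once normalized to total protein, in both sensitized and sham-sensitized mice. The two air groups should look similar to each other, as should the two acrolein groups. Go ahead and book the chamber.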